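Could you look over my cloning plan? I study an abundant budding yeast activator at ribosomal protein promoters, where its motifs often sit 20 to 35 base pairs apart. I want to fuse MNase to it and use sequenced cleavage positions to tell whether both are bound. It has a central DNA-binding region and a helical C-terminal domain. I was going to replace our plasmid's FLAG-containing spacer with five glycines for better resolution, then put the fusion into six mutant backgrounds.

Cut positions reflect where the nuclease can reach from the tagged terminus, and that terminus need not be near the motif. If your helical domain holds it away from DNA, five glycines could leave you with no cleavage. If the end is long and flexible, they would probably change little. Keep the spacer.

1. Build the fusion with the established linker of about 33 residues, followed by mature MNase (residues 83–231). The triple FLAG and cloning residues count towards its reach.
2. Look at what separates the DNA-binding region from each terminus. For a different pattern, tag the N-terminus, since switching ends can turn one-sided cutting into cutting on both flanks. Make the glycine version only as an extra beside the long one.
3. Before touching the six backgrounds, run genomic DNA on a gel with and without calcium treatment. Expect a smear by about 2.5 minutes, when a free nuclear MNase strain shows barely any. Normal growth and an intact fusion cannot replace this check.
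4. Collect samples from 10 to 60 seconds after calcium addition. Choose the best signal over background at known sites, probably at 30–40 seconds. Digesting for minutes raises background and adds weak-motif sites.
5. At each base, calculate fragment-end count × genome size ÷ mapped fragments. Subtract the free MNase value calculated the same way.
6. Average that signal around strong, isolated motifs, all oriented alike. One site may cut on one flank, both flanks, or also between the halves of a bipartite motif, so even three peaks can mean one bound protein. Read your pairs against this profile and confirm by mutating each motif separately.

The linker evidence is limited to a few factors, with composition varying along with length and intermediate lengths untested. Lost reach is a plausible explanation for failures, and some proteins do tolerate short linkers, so your own comparison should decide.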